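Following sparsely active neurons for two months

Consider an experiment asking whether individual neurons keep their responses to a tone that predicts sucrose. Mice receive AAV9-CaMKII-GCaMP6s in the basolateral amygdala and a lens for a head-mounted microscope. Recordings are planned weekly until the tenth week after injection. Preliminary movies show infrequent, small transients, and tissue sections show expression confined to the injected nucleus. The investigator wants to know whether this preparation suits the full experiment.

The preparation is suitable. Slow, sensitive indicators become a particular concern when a virus expresses them strongly in dentate granule cells, which control the flow of excitation into the hippocampus. Generalized seizures can then appear after several weeks, and GCaMP6f is the better default. Here the labeled cells lie in the amygdala and the dentate contains no indicator, so that reason for sacrificing sensitivity is absent. Seizures appear to be uncommon with amygdala expression, although this rests on informal reports. Routine inspection of the animals and raw traces remains sensible.

Keep GCaMP6s, since it detects small events that GCaMP6f would miss. Use a dose that gives clear transients without filling nuclei, and let the tissue recover until the field is stable. Record with fixed illumination, correct for motion, extract each cell's background-corrected trace and register cells across sessions. For every trial, subtract the mean signal before the tone from the mean during it. Compare these responses across weeks, summarize by mouse, and verify lens placement afterward.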